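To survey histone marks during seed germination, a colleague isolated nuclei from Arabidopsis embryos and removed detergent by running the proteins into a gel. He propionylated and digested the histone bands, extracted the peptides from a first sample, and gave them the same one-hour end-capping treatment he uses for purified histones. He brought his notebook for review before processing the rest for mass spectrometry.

Histone peptides recovered from gel label less completely with phenyl isocyanate (PIC) under the usual in-solution conditions. His 1% stock and 60-minute reaction probably left some peptides uncapped, splitting their signal and making scarce seed marks harder to detect. Extra time alone is not an established remedy, so he should raise the concentration too.

For the remaining bands, he should extract with 50% and then 100% acetonitrile without formic acid. After concentrating below 3 µl, he should add water to 9 µl and then 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5. The decisive step is adding 3 µl of fresh 5% (v/v) PIC in acetonitrile, in a fume hood, and incubating for 90 minutes at 37 °C. He can then add 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

The recipe rests on one laboratory's experience. He should measure its benefit on spare bands, searching with N-terminal PIC as a variable modification and comparing the labeled share of peak area under both recipes.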